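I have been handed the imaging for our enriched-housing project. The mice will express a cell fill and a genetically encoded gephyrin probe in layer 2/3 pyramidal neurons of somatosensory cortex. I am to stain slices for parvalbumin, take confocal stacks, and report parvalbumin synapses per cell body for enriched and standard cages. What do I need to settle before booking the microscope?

First, I must identify synapses without the probe. About 60% of parvalbumin boutons touching these somata can lack its signal, and requiring it drops real synapses. Touch alone won't do either, as some may synapse on neighbours. I'll try the fill, parvalbumin, VGAT and GABA-A α1 facing the soma, a confocal adaptation I still have to validate at higher resolution. Labs disagree, so I'll check both housing groups, choosing contacts blind and scoring gephyrin afterwards. Unless it misses very few, gephyrin stays out of my definition.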